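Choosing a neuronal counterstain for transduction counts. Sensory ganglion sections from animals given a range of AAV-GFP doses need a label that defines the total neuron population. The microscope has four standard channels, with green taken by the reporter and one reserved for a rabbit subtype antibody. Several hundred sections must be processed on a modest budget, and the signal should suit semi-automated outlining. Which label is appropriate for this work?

Use a fluorescent Nissl stain such as NeuroTrace 640/660, leaving blue for DAPI and red for the rabbit antibody. It is inexpensive, avoids species conflicts and fills somata well enough for Cellpose or similar software.

Apply it after immunostaining, starting at 1:100 in PBS for 20 minutes, then wash well. Titrate first, since 1:300 often suffices. Glia also stain, so filter by size and count only neuronal profiles containing a nucleus.

At high doses, some intensely GFP-positive neurons can lose Nissl staining, so transduction is underestimated. Outline with GFP hidden, then overlay it, highest dose first, and add missed neurons to both positive and total counts. If almost none are missed and the tissue looks healthy, Nissl alone is adequate. Record neurons per section and clusters of small nuclei to flag cell loss.

If glia confuse the outlining, guinea pig anti-NeuN is more specific, though it costs more and can also fade after injury.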